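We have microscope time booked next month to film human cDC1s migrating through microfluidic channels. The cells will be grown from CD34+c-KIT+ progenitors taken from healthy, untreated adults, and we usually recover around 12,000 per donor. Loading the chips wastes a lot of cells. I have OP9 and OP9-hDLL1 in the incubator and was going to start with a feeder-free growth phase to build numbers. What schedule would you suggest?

Order human bone marrow mesenchymal stromal cells (MSCs) now, and drop the feeder-free phase. Without mobilization, adult progenitors may gain nothing from it, and your two mouse lines may support them only weakly. Immediate culture on MSCs with OP9-hDLL1 should multiply them about a hundredfold, around tenfold better than the mouse pair, and enrich for cDC1-like cells.

On day −1, irradiate MSCs (16 Gy) and OP9-hDLL1 (30 Gy), and combine 2,250 and 750, respectively, per round-bottom well of a 96-well plate. Your medium is IMDM, 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

On day 0, rinse gently and distribute the progenitors at 1,000 per well. Add FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Refresh half of this mixture every six or seven days.

Between days 14 and 21, sort XCR1+CLEC9A+ cells so that you film the right subset.

The benefit has not been seen everywhere, so rehearse with one donor, keeping some OP9/OP9-hDLL1 wells for comparison.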